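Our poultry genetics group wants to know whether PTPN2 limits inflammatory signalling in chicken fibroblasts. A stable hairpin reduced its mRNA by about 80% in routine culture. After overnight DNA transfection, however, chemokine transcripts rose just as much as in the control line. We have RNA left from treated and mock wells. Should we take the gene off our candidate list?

Keep it until you have measured PTPN2 in that RNA. Stimulation can undo hairpin knockdown without shifting expression in controls. Evidence for this is slim and may not extend to chickens, so check directly.

Using ΔCq = PTPN2 Cq − reference Cq, calculate 2^−(ΔCq_hairpin − ΔCq_control) separately for mock and treated wells. A rise from 0.2 toward 1 means the mRNA knockdown had faded by harvest, leaving your question unanswered. In that case, knock out PTPN2 with CRISPR, which works independently of RNA interference, and measure the chemokines again.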